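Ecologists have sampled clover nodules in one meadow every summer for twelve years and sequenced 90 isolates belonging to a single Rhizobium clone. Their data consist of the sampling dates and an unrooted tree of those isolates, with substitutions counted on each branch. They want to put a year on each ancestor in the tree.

Under a strict clock, each branch's count is Poisson with mean rate × duration. Root-to-tip distances sum overlapping branches and are therefore correlated. Regression rooting, as in TreeTime or rtt, ignores this and can misplace the root, leaving very roughly 20-40% of fits failing diagnostics, depending on conditions.

The independent quantities are the branch counts, so the likelihood is the product of their Poisson probabilities. It depends on both root and dates, so estimate them together with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, treedater or LSD. Expect only occasional failures, but still check the fit.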